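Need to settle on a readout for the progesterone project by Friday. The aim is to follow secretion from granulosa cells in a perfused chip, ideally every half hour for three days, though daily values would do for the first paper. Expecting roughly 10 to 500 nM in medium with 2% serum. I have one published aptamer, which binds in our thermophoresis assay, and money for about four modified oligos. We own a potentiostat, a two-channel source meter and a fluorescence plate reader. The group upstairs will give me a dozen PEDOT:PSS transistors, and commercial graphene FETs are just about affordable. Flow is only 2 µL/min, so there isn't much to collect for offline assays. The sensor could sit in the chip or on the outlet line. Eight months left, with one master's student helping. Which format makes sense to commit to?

I'd commit to collecting the outflow and running a competitive progesterone ELISA on your plate reader. You have more sample than you think: 2 µL/min gives 60 µL every half hour and nearly 2.9 mL a day. Your range is about 3 to 160 ng/mL, so a sensitive kit will need roughly tenfold to hundredfold dilution, leaving enough for duplicates even from half-hour fractions.

The real limit is plate cost. Three days gives 144 fractions, or about four plates in duplicate per chip. Start with daily samples for the paper, then freeze finer fractions and assay the interesting stretches. Borrow a chilled fraction collector for those runs, or have your student build one, and guard against evaporation.

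Spend the first two weeks checking dilution linearity, spike recovery and the background from your 2% serum. Also perfuse 10 and 100 nM progesterone through a chip without cells, because PDMS and soft tubing absorb it and would distort any readout. If recovery is poor, switch to short PEEK or FEP lines and, if necessary, a glass or thermoplastic chip. The same test gives you the transport delay.

If you want a sensor too, try the aptamer with a thiol and methylene blue on gold, read by square wave voltammetry. Put it on the outlet, where you can replace it without disturbing the cells. Buy one construct and a scrambled control, keeping two orders for redesign. Thermophoresis binding doesn't guarantee switching on a surface, so stop at month three unless it resolves your concentrations in medium with correctable drift.

I'd pass on both transistor formats, since they add drift and screening problems to an unproven surface assay. They only make sense if the device itself must be the paper, and then I'd start with the free ones. Test and calibrate those in medium at their working temperature, since the signal relies on the aptamer changing shape and may differ in size or even sign between the bench and 37 °C.

If the ELISA shows interference from related steroids, send the daily samples to an LC-MS facility.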